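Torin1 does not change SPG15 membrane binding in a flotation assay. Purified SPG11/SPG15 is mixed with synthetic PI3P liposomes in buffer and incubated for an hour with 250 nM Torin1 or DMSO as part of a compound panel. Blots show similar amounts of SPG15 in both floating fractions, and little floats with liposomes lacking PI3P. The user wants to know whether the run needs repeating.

An unchanged signal is the expected result, and it does not call for a repeat.

A loss would be expected in intact HeLa cells. There, an hour of Torin1 holds mTORC1 on lysosomes and strips away even basal SPG15, perhaps because the retained kinase excludes other Rag-dependent proteins. This tube, however, contains purified protein and synthetic lipid. It has no mTORC1 to trap and no Rags to hold it, so that route to displacement is absent.

Finish the analysis normally:

1. Confirm that the bands lie within the linear range of detection and that liposome recovery is similar between tubes.
2. Divide floated SPG15 by input SPG15, correcting for the volumes loaded.
3. Subtract the fraction that floats without PI3P.
4. Divide the Torin1 value by the DMSO value within each replicate.

The lipid control already shows that the assay can register reduced binding. If the ratios cluster around one, report that Torin1 has no detectable direct effect on binding to PI3P liposomes at this concentration, and move on to the next compound.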